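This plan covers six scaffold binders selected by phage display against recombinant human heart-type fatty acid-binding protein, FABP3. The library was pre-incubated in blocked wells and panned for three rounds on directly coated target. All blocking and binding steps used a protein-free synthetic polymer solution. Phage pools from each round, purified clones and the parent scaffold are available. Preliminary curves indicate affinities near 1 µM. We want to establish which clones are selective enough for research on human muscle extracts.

**Choice of controls.** When milk or serum used in panning contains a relative of the target, that relative is a priority control, because its binders may survive depletion. This selection used a protein-free polymer throughout, so the blocker supplied no such relative. We will use an ordinary panel based on the intended samples, with no added milk or bovine serum homologues.

**Procedure.**

1. We will identify relatives of FABP3 in muscle extracts by fold and sequence. FABP4 and FABP5 will come first, since fat cells and blood vessels in the tissue can contribute them.
2. We will compare target-coated and blocker-only wells by phage ELISA for each round. Any high background will be investigated as binding to polymer or plastic, or as inadequate washing.
3. We will titrate each clone against purified FABP3 and each homologue in twofold steps from about 0.08 to 10 µM, extending downward if responses saturate.
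4. We will test human serum albumin, an unrelated protein present in the extracts, at the top concentration. Any spare position will hold an unrelated protein with a charge similar to that of FABP3.
5. We will run the parent scaffold against the same panel to establish whether binding was acquired.

**Calculation.** Selectivity will be reported for each clone and homologue as Kd(homologue)/Kd(FABP3), using one assay orientation and fitting model. A ratio near one indicates no discrimination. Any Kd beyond the highest tested concentration will be labelled approximate. Affinities will be called apparent if oligomeric binders are measured on densely immobilised protein.

**Decision.** Homologue binding with negative unrelated controls and a negative parent will suggest a shared epitope. Binding to unrelated proteins will suggest stickiness. Clones with clean controls and the strongest preference for FABP3 will proceed to testing in extracts.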